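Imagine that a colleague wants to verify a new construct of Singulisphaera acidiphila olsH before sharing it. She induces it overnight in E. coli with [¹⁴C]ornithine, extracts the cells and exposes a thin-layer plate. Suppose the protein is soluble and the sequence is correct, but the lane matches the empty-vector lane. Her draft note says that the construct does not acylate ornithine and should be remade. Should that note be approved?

The note should wait, because functional OlsH can give exactly this result. The absence of product in living E. coli is not extensively documented, and it might reflect scarce free fatty acid, product loss or failed detection. The enzyme's activity in supplemented lysate, however, is clear.

She should lyse both strains and adjust the extracts to 1.5 mg/mL protein. Each 200 µL reaction needs 100 µL extract, 35 µM [¹⁴C]ornithine, and fatty acid from 10 µL of 200 mM stock, dried with Triton X-100 and sonicated in Tris at pH 7.9. ATP and MgCl₂ at 10 mM each give more activity than the basic 4 mM and 2 mM. After 30 minutes at 30 °C, she can do a Bligh–Dyer extraction and repeat the chromatography.

Palmitate and 3-hydroxypalmitate belong in separate tubes. Although the mature lipid points to the hydroxy acid, it gives a far weaker signal, and using it alone could seem to confirm her mistake.

If palmitate yields labelled lipid only with the olsH extract, she should keep the construct and share it.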